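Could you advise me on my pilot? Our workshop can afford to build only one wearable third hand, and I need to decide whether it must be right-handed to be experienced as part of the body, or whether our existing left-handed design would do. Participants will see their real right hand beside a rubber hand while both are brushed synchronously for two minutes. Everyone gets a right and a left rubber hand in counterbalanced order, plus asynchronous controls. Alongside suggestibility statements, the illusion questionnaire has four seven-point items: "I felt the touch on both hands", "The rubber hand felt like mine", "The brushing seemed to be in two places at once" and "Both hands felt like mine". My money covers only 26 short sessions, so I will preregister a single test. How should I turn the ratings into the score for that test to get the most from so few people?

Averaging all four items is tempting, because an average is steadier than any single rating. That habit suits the classic illusion, where the real hand is hidden, and feeling touch on the rubber hand tends to go together with owning it. Your participants can see their real hand, and they watch two brushes moving in step. They could agree that the brushing seems to be in two places while regarding the rubber hand as an object. If that happens with either hand, the two touch items would dilute the difference you care about. Even if they did differ, your workshop needs to know about belonging to the body, and only the two "mine" items ask that.

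Those items have a weakness of their own. A left rubber hand beside a real right one makes an ordinary pair, so someone might adopt it as their own left hand and endorse both statements without feeling any extra limb. I think that risk is modest, since the felt brushing is on the right, but it would flatter your existing design.

You could also subtract the asynchronous or suggestibility ratings. However, each person serves as their own control, so a general tendency to agree largely cancels between hands, and counterbalancing takes care of simple order effects. Further subtraction would probably add noise. It could also remove a real advantage of the right hand that comes from its appearance alone, which would count in a wearable device. Those ratings are more useful reported descriptively.

With 26 people, you have a good chance of detecting a difference of about 0.6 standard deviations of the paired differences, and could easily miss a smaller one. A nonsignificant result therefore won't show that the left hand will do.

I would average "The rubber hand felt like mine" and "Both hands felt like mine", subtract each person's synchronous left score from their synchronous right score, and preregister a paired t test of that contrast. I am fairly confident this serves your decision best. Tell participants beforehand that "both hands" means the two being brushed. Also specify now that you will keep the left design only if its ratings indicate agreement and the confidence interval excludes a disadvantage you would care about.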